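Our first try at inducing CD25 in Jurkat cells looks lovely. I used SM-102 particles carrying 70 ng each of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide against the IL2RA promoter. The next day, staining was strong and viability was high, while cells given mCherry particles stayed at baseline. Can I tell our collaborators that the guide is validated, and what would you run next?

Calling it validated could credit the guide with something MPH did independently. At this loading, MPH can activate an NF-κB-responsive gene such as IL2RA without being directed there. Neither good viability nor a quiet mCherry control excludes that, so tell them the guide is still unconfirmed.

Next, reset the dCas9-VP64 : MPH : guide masses to 0.8 : 0.00625 : 1. This is over a hundredfold less MPH relative to guide, so halving yours would not come close.

Encapsulate the three individually. Give each 100,000 cells 80 ng dCas9-VP64 and 100 ng of either your guide or a scrambled one bearing MS2 loops. In both arms, test no MPH and a series spanning 0.1 to 100 ng, including 0.6 ng. The suggested ratio has little independent confirmation, which makes the full range worthwhile.

Your real signal is the difference in CD25-positive percentage between arms, and it may be modest. Take the lowest dose where that difference is almost maximal and the scrambled arm looks untreated. Finally, co-package, titrate total RNA and repeat the scrambled comparison, trimming MPH if background appears.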